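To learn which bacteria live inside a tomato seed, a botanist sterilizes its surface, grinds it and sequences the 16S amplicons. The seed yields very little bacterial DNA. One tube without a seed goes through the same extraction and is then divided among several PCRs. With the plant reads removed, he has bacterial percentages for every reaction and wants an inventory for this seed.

Reads roughly follow starting molecules. Rare reagent species supply zero molecules to one reaction and one or two to another, so empty controls cannot clear them. A contaminant dominating every control supplies many molecules each time.

Seed bacteria dilute both kinds equally, preserving their ratio. Hence calculate R, a taxon's reads divided by that dominant contaminant's reads, both from the seed. Accept R above 1 and exclude R under about 0.2. Intermediate values mean "likely" only for taxa found in no control.

If no contaminant consistently dominates, amplify the seed extract repeatedly and list only consistent taxa that controls leave unexplained.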